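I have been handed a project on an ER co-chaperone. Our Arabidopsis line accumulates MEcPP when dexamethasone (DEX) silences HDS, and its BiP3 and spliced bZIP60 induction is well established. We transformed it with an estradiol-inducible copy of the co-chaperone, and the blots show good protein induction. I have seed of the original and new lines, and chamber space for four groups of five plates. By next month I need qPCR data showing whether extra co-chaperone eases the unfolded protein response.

My first thought is to give the new line vehicle, DEX, estradiol or both. But then every overexpressing plant has also received estradiol, which can itself dampen these markers in MEcPP-accumulating plants with no estradiol-inducible construct. Silencing and MEcPP could look normal, the blot could look perfect, and I would credit the co-chaperone with the chemical's effect. I could also miss a real enhancement.

So the parent given both inducers goes into this first run. Since DEX induction is established, the unstressed baselines can wait.

1. I will set up the parent with DEX plus estradiol's vehicle (group 1), the parent with DEX plus estradiol (group 2), and the new line with those same treatments (groups 3 and 4).
2. I will germinate everything without estradiol, which can stunt even parental seedlings. Then I will treat all groups together with matched doses and timing, using the lowest dose and shortest exposure that reliably induce the protein.
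3. I will confirm comparable silencing throughout.
4. For each plate and marker, I will calculate y = Ct(reference) − Ct(marker), then take the group means, y1 to y4.
5. Estradiol's own log2 effect will be y2 − y1, and the co-chaperone's will be (y4 − y3) − (y2 − y1). I will test the latter as the genotype × estradiol interaction in a two-way ANOVA and report its confidence interval. Similar drops in both lines would give no evidence that the protein helps.
6. I will compare groups 1 and 3 for leaky expression or insertion effects.

This leaves induction over baseline and unstressed effects unmeasured, so I will add vehicle-only and estradiol-only groups if a shelf opens up. Evidence for the dampening is thin and its dose dependence unknown, so I must size it from my own parental plates. If estradiol nearly erases the response, or I need long exposure, I will compare independent constitutive overexpressors with the parent instead.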